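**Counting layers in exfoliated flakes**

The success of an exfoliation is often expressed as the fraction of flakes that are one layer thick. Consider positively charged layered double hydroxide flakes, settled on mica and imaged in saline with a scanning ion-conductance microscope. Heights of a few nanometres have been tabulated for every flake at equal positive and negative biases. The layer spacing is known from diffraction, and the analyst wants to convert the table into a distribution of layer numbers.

Dividing the mean height by the spacing can miscount every flake by several layers. The instrument records h(V) = t + d(σ_flake, V) − d(σ_mica, V), where t is thickness and d is the pipette's standoff at charge density σ. Standoff has a maximum near neutrality and declines toward both positive and negative charge. Opposite biases give roughly mirrored curves, whose average still depends on charge, even in saline.

Thickness must therefore be established before counting. Measure a set of the same flakes in the same solution by atomic force microscopy at about 100 pN. Subtract these thicknesses from the ion-conductance heights at one bias. If the offset is constant, remove it from the other flakes scanned with that pipette and those settings, and only then divide by the spacing.

Steps between identically charged terraces need no correction, although they reveal only the added layers. The difference between polarities tracks charge contrast almost linearly and helps identify such terraces. Experience comes mainly from lipids, and uncertainty approaching a nanometre may leave single-layer assignments unresolved.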